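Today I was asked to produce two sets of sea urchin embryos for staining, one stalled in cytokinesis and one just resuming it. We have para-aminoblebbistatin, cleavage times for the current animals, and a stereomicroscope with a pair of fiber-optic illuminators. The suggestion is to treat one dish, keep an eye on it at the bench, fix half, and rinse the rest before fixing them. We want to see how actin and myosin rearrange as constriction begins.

Keeping an eye on that dish is the weak point. I think of this inhibitor as photostable, but 5–7 minutes under intense white lamps can set blocked embryos furrowing. I could end up with contracting rings in both sets and conclude that little changes.

So my 100 µM culture goes into a dark incubator, and solvent-treated siblings will serve as my clock. Once they have cleaved, I will take two small portions. One stays wrapped. The other gets all four light guides at full brightness for 5–7 minutes, which should make rinsing unnecessary. As soon as furrows are evident, I will turn the lamps off and fix both portions in dim light. The fixative must be ready beforehand, since released cells can go on to finish dividing.

I expect a broad band of myosin clusters in the wrapped set and concentrated actin and myosin in the lit furrows. Release has only been described qualitatively, in purple urchins, and heat might play a part. I will therefore rehearse the exposure with our lamps and keep both portions at one temperature.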